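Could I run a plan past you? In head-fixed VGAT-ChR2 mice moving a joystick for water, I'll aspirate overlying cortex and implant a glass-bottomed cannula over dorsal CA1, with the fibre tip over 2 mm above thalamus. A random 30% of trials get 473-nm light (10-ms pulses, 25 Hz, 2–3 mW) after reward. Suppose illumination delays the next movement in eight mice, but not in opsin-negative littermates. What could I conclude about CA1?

You could conclude that normal activity in the illuminated dorsal hippocampus, principally CA1, helps the mouse start its next movement promptly after reward. Strictly, you would be driving GABAergic cells, and I'd expect the net effect to be suppression of nearby pyramidal firing.

My first thought is where else the light goes, because this line expresses ChR2 in inhibitory neurons throughout the brain, including reticular axons within the thalamus. Suppressing thalamus could delay movement, and opsin-negative littermates wouldn't reveal that. But enough light would have to get there. Over 2 mm, the beam spreads across something like a square millimetre or more, and even if part of that distance lies inside the cannula, it still crosses about a millimetre of hippocampus, which strongly scatters and absorbs blue light. From 2–3 mW, my rough estimate is around 0.1 mW/mm² or less at the thalamus, compared with about 1 mW/mm² for effective ChR2 activation. So I wouldn't attribute the delay to thalamus. The cortex directly above is gone, which leaves CA1 receiving by far the strongest illumination.

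The rest of the design supports that reading. Randomly interleaved trials share the same surgery, thirst and drift in engagement, so none of those explains a difference between light and no-light trials. The littermates cover heating and seeing the flash. And because the light comes after reward, it can't have disturbed the movement that earned it.

I'd calculate the light-minus-no-light latency for each mouse and compare those differences between genotypes, treating the animal as the unit. If that holds, you can report that recruiting inhibition in dorsal CA1 after reward delays the next movement, which supports a causal contribution to when the animal re-engages with the task.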